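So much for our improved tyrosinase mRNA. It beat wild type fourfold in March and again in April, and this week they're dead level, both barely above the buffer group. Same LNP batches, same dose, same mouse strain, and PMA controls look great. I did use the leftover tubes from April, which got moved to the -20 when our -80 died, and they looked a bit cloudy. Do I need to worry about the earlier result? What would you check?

Your earlier result is very probably fine. It replicated, and this week both vaccines failed together after a storage change, which points to damaged LNPs. Warming and slow refreezing at -20°C can fuse particles and let RNA escape, and cloudiness fits aggregation. Two groups at background can't tell you which construct is better.

I'd check these before using more mice:

- Measure size by dynamic light scattering against the original batch records. This is the quickest test. Typical particles are around 60 to 120 nm with a polydispersity below 0.2, and a clear increase would confirm damage.
- Run RiboGreen with and without Triton. Encapsulation is usually above 80 to 90%, so a drop indicates leakage.
- If those look normal, check extracted RNA by capillary electrophoresis, then add the LNPs to cells and blot for tyrosinase the next day. Use a tyrosinase-negative line such as HEK293, with freshly transfected RNA as a control, since particles can lose potency while looking physically sound.

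The other possibility worth considering is the peptide pool, especially if it lived in the same freezer. PMA bypasses antigen recognition, so it shows that the cells can respond but says nothing about your peptides. If you have frozen splenocytes from March or April that stayed cold, test them against the current pool and a fresh one. A response to both clears the peptides, while a response only to the fresh pool means you should replace it.

Either way, retire the cloudy tubes, because vortexing or filtering won't restore them. Repeat with properly stored aliquots, or formulate both RNAs afresh side by side. Fresh batches are worth making anyway, as March and April shared the same preparations, and this would show that the fourfold advantage belongs to the design rather than to one good batch. Store them in single-use aliquots at -80°C with about 10% sucrose, and record size and encapsulation after a test thaw as your baseline.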